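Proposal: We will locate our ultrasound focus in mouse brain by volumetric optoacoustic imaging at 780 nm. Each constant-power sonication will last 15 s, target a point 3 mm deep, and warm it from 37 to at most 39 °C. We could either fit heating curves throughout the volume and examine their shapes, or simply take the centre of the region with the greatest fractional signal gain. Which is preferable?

Review: The simpler option assumes that more signal means more treatment. That can fail when a treatment changes how well the probe penetrates its target. In brain ablation at this wavelength, the focal signal can fall during heating, probably because coagulated tissue scatters light away from the core. Laboratories differ on this, so anyone making lesions should check for interrupted heating curves against histology.

That reversal requires coagulation, however, and a few seconds at 39 °C will produce none. Light delivery should stay essentially steady, while warming increases the efficiency with which absorbed light becomes sound. I recommend the second option. Record about 10 s of baseline, express each voxel's change as a fraction of its baseline median, and take the centre of the strongest gain as the focus.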